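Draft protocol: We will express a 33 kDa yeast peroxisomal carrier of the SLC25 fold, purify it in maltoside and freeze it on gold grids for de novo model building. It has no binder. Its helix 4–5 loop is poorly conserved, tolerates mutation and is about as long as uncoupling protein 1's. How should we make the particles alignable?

Comments: Whatever you add will become the reference for averaging, and anything that sways relative to a reference loses definition. With the customary BRIL fusion, the junctions can flex, probably enough to cost you the carrier's side chains. A transplanted epitope can preserve that detail, although this rests on one target. The donor need not come from the same organelle.

1. Superpose the nanobody complex of uncoupling protein 1 on your model.
2. Swap in its helix 4–5 segment, roughly 20 residues, in register and without linkers.
3. Recreate nearby loop supports and nanobody contacts.
4. Give the nanobody TC-Nb4's Fab-contacting framework residues, so that the universal Fab, NabFab, binds.
5. Add NabFab and the elbow-stiffening anti-Fab nanobody, and confirm that all four proteins coelute.
6. Compare activity with wild type, and inspect the carrier's helices in a pilot map.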